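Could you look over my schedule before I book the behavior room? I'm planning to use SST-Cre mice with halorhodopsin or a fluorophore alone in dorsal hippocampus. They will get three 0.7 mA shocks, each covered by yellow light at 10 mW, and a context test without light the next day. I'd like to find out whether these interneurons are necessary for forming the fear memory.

Book two test sessions per mouse, and keep the laser connected. Mice shocked while these cells are silenced retain a fear association that shows itself when you silence them again. Your current test could mistake that for an absence of learning. Not every lab sees the same thing, and nobody should assume the effect extends below 2 mA, so your cohort needs its own check.

Add opsin mice shocked without light. Before conditioning, give everyone 3 minutes without light and 3 with it.

Starting about 24 hours after conditioning, test half the mice in the shock chamber first and half in a new chamber first, then swap. Each session is 5 minutes off, 3 on and 2 off, using your original fibers and light settings. Read ordinary recall from the opening 3 minutes in the shock chamber, and compare illuminated freezing with minutes four and five.

If freezing rises reversibly in either chamber, solely in light-trained opsin mice, report a stored association, leaving its contextual content open. If neither shows a rise, validate the silencing and control learning, then describe any recall deficit as compatible with impaired formation or consolidation.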